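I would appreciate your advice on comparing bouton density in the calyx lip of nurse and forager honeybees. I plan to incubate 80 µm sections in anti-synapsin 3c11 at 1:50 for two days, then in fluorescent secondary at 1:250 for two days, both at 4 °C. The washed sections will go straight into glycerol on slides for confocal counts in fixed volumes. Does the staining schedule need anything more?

Your schedule is fine as it stands. I would plan a further antibody round if you were anchoring the stained sections in a gel, digesting them with proteinase K and expanding them. Such specimens are generally dimmer than conventional ones, and there is anecdotal support for repeating both incubations between digestion and expansion.

Your sections go directly from the washes into glycerol. They meet no protease, and no swelling gel spreads their label through a larger volume. Repeating the incubations would cost four more days and another batch of antibodies to address a loss that your preparation does not cause.

Process nurses and foragers side by side, and include the usual section without primary to check for nonspecific secondary binding. Use the same confocal settings for both groups, place your counting volumes at comparable positions and depths in the lip, and code the files so that you count blind. Divide each count by its sampled volume and average within each bee. Go ahead with one round of primary and secondary, then mount and count.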